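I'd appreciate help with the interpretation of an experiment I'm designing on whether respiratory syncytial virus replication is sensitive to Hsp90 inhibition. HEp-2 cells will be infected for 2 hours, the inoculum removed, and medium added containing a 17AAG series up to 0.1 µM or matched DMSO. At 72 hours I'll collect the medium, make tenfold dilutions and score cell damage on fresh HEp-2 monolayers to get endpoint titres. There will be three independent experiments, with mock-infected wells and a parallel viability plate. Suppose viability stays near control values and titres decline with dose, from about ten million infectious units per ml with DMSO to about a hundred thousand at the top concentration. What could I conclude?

Let's follow what goes into each well and what comes out. The DMSO is matched, and the drug arrives after inoculation, so neither gives us unequal starting infections. But the harvested medium contains 17AAG as well as virus, and we put both onto the indicator cells. Could we be inhibiting the titration? At a hundred thousand infectious units per ml, our endpoint lies around the ten-thousandfold dilution, where 100 nM has become roughly 10 pM. The drug would need to work far below its usual nanomolar range to move that endpoint, so we can dismiss carryover.

Next we ask what else 17AAG does to the producer cells. HEp-2 is a tumour line, and Hsp90 inhibition can slow its growth without killing it. Yet we need to explain a hundredfold loss of virus. With the parallel plate near control values, assuming the same exposure and a readout that tracks viable cell number, any modest difference in cell mass falls far short.

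Finally, we collect only the medium, while much RSV stays attached to cells and free virus loses infectivity with warmth and freezing. Identical handling should cost each sample a similar fraction. The drug could alter release, but trapping alone would require about a hundredfold fall in the released fraction with production unchanged. That is less likely than reduced production, and it would still be an effect on the viral life cycle.

So we can conclude that 17AAG reduces extracellular infectious RSV yield in HEp-2 cells in a dose-dependent way, by about two logs, or 99%, at 0.1 µM, without appreciable toxicity. That supports RSV replication being sensitive to Hsp90 inhibition. A 72-hour yield spans several cycles, so it doesn't identify the affected step or client protein. An unrelated Hsp90 inhibitor would strengthen the target assignment, and cell-associated titres and viral RNA would help us locate the block.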